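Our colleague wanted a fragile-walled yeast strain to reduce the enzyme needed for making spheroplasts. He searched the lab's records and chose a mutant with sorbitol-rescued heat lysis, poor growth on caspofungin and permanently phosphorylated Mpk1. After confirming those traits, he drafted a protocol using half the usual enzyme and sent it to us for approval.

This strain might need more enzyme. Glycerol retention produces the same traits by raising turgor, and cells respond by fortifying their walls. Before approval, follow A600(t)/A600(0) for washed log-phase mutant and wild-type cells in water, with and without 150 µg/ml Zymolyase 20T. Reduce the dose only if the mutant digests faster. Before labeling its wall defective, also measure intracellular glycerol and test whether deleting both GPD1 and GPD2 relieves the traits. Slow digestion, elevated glycerol and relief together indicate excess pressure, in which case he should choose another strain.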